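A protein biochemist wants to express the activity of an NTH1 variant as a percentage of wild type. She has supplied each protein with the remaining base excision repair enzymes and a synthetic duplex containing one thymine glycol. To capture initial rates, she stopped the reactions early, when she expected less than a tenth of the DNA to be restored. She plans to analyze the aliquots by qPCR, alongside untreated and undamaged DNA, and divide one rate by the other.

Begin with what produces the signal. Of N molecules, a fraction r is repaired and amplifies normally. The rest amplify with relative yield b, because copies made despite the lesion carry no damage. The apparent number is Nr + N(1 − r)b, so the apparent fraction is

f = b + (1 − b)r.

If pure damaged DNA lags by g cycles, b = 2^(−g). A conventional primer ending well before thymine glycol gives roughly four cycles, so the background rivals her expected repair. Subtraction removes its average but leaves its noise, which can swamp the slower rate. She must therefore increase g.

1. For a lesion at template nucleotide n, end the primer opposite n−1, placing its penultimate A against the lesion. Extend with non-proofreading Taq. This overlap raises g to around five or six, and each added cycle halves b. Proofreading drops g to about one, making b about a half.
2. Because the optimum is not established across sequences, screen endpoints −1 through +2 relative to the lesion on pure templates. Retain the largest g compatible with efficient control amplification.
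3. Gain further separation with ten cycles stepping from 64 to 60 °C and thirty at 60 °C. If needed, add a single 3′ locked nucleic acid, accepting slower amplification.
4. Exclude signals the equation omits. The complement must be unable to amplify, for instance through a blocked 3′ end and a missing site for the other primer. Titrate input between 1 attomole and 1 femtomole to avoid false positives and amplification during touchdown.
5. Cancel N with a lesion-free amplicon on the same molecule: ΔCt = Ct(test) − Ct(reference).
6. Cancel the offset between amplicons with undamaged DNA processed in parallel: ΔΔCt = ΔCt(sample) − ΔCt(undamaged). Near-perfect doubling gives f = 2^(−ΔΔCt).
7. Obtain b from untreated substrate and rearrange: r = (f − b)/(1 − b). Confirm that known mixtures between zero and 10% undamaged DNA are resolved.

Finally, fit r against time. At equal enzyme and substrate concentrations, relative activity is 100 × slope(variant)/slope(wild type).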